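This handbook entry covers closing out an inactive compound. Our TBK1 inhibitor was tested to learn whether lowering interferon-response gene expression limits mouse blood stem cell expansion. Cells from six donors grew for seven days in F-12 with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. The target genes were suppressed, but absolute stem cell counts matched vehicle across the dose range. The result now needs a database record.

Flat counts arise when cells tolerate a perturbation, or when their surroundings conceal its cost, as inflammatory albumin-containing cultures can for interferon-linked pathways.

1. Read the recipe. These cells already grew without albumin in low-inflammation medium, so no repeat in another medium is needed.
2. Calculate each donor's log ratio of treated to vehicle counts, with a confidence interval for the mean, because this shows how large a loss is excluded.
3. Record no detectable expansion defect in this medium and close the test, since gene suppression shows that the compound acted.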